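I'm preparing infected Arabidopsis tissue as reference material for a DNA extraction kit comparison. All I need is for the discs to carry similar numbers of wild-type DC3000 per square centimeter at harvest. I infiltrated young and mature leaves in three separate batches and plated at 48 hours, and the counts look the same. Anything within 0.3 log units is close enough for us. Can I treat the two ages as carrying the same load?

Yes, provided the usual equivalence check passes. Matching DC3000 counts can mislead when they are used to claim equal basal resistance, because the strain can overcome extra defenses in mature leaves, probably by means of coronatine. That claim would need a coronatine-deficient strain tested alongside it. You only need to know how many wild-type cells are in the discs, and your plates measure that directly.

Convert each count to log₁₀ CFU/cm². Estimate the young-minus-mature difference with batch as a block, and include plant if both ages came from the same rosettes. Then calculate the 90% confidence interval, which corresponds to two one-sided tests at the 5% level. If the whole interval falls between −0.3 and +0.3, treat the average loads as equivalent. If it is too wide to decide, keep the ages separate until you have more batches.

Assign discs to kits at random, balancing leaf age across them. Laboratories differ in the age effects they find, so plate a few discs of each age from future batches to confirm that the match holds.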